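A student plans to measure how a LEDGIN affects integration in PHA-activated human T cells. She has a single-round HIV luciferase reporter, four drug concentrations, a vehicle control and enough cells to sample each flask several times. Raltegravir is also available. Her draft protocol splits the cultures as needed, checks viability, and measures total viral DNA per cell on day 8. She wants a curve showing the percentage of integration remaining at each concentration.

**Question 1. Why might her curve be flat even if the drug works?**

By day 8, copies per cell reflect growth as well as integration. Cells expressing the reporter appear to be outgrown, so the vehicle flask loses proviruses. The drug can silence the proviruses that do form, letting treated flasks keep theirs. The gap between flasks narrows and may reverse, even when viability and cell counts are normal. Switching to an integration-specific assay on day 8 would leave this bias intact.

**Question 2. What should she measure to get the curve she wants?**

Above all, she should sample around day 3, before much of that loss occurs. Unintegrated DNA is still present then, so she needs nested Alu-LTR qPCR normalized to a single-copy gene. With I(d,t) denoting integrated copies per cell at dose d on day t, the percentage remaining is 100 × I(d,3)/I(0,3).

She should also measure luciferase per unit protein in that harvest. Its value relative to vehicle, divided by I(d,3)/I(0,3), estimates relative expression per provirus. A result below one suggests silencing, although altered integration sites could also affect PCR detection.

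**Question 3. How can she tell whether selection occurs in her own flasks?**

She should repeat the Alu-LTR assay around day 7 and calculate R(d) = I(d,7)/I(d,3). Waiting multiplies apparent residual integration by R(d)/R(0). If that factor grows with dose, late counts and late expression per copy describe only surviving proviruses. Similar retention across doses would make the late harvest acceptable.

She should include raltegravir at matched multiples of each drug's IC50 as a reference for reduced integration alone, remembering that high doses may also leave quiet, stable proviruses. Late DNA that falls with raltegravir but not with the LEDGIN points toward selection. These checks matter because the evidence comes from few donors and outgrowth has not been shown directly. Sampling neighboring days will help her judge whether day 3 is early enough.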